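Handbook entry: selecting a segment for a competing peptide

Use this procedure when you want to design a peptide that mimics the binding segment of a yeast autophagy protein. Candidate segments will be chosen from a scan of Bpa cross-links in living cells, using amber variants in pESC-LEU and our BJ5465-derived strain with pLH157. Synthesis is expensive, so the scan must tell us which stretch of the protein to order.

1. Delete the HpaI–SfoI segment from empty pESC-LEU before making any variants. Digest with both enzymes, purify the backbone and religate it, which works directly because both ends are blunt. This inactivates the tRNA3-Leu gene that starts 463 nucleotides upstream of the LEU2 start codon. Left intact, that gene greatly reduces Bpa incorporation in this yeast system. The rule comes from experience at the bench and has no documented comparison behind it, but follow it for every scan. On the stock vector, a true binding segment could look blank and be passed over.

2. Convert the Flag tag to 3×Flag, and replace GAL1–10 with the gene and its native promoter. The larger tag helps you detect the small cross-linked fraction, and the native promoter avoids galactose induction.

3. Introduce one amber codon per construct, with several positions in each candidate segment. Sequence the inserts and the deletion junction. Several positions are needed because Bpa at any single one can point away from the partner or disturb binding.

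4. Introduce each construct into yeast with pLH157, which supplies the engineered tRNA and synthetase. Grow at 30°C in selective SD medium with 0.5 mM Bpa to an A600 of about 1.0, so that cultures are compared at the same stage.

5. Wash the cells, resuspend them in ice-cold 2% glucose and divide them. Irradiate half on ice at 365 nm for 15 minutes (54,000 J/m²). The other half reveals bands that do not depend on light.

6. Blot both halves for Flag, and identify the partner in shifted bands with its own antibody or tag. Leave positions with little full-length protein unscored, because they say nothing about contact.

7. Map the light-dependent partner bands onto the sequence. Order the peptide that spans the clearest cluster of contacts obtained on the deleted backbone.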